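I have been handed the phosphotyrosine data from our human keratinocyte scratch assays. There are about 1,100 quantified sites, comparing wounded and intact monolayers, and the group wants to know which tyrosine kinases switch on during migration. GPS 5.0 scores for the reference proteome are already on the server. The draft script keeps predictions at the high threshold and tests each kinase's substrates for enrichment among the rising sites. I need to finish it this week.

First I must measure how much the substrate sets overlap at each threshold. High sounds the most discriminating, but GPS 5.0 tyrosine sets grow more alike as the false-positive rate drops from 15% to 4%, even for distant relatives. One active kinase could make several look enriched.

I'll restrict the unfiltered scores to known phosphotyrosines and cut at 15%, 9% and 4%. For every pair I'll calculate the Jaccard index, shared sites divided by sites in either set, then count kinases reaching about 0.5 with any partner. A network of those pairs will show whether they cross families.

The models may all give their best scores to the same well-studied sites, though that is unproven. I'll check whether sites listed in more databases collect more kinases at 4%, and whether dropping the most connected sites reduces overlap.

I'll use whichever cutoff overlaps least while covering enough of our sites, probably 15%. Kinases still tied together get reported jointly. Even cleanly separated sets could be wrong, so the migration hits remain candidates.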